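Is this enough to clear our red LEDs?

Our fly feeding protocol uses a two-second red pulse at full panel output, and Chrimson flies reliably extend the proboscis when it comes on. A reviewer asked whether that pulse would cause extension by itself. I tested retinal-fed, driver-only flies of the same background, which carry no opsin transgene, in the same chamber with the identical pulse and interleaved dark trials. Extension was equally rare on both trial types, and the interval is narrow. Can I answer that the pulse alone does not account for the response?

Yes. You tested the exact exposure the reviewer asked about.

Full brightness is a weak basis for a negative conclusion when you are using an opsin to decide whether a neuron contributes to behavior. An effect can show up at a low dose and be missing at the top, so that claim needs a range of doses with controls throughout. Your negative result comes from flies without Chrimson and concerns one specified pulse. Whatever dimmer light might do, it cannot change what that pulse does.

For each control fly, subtract the fraction of dark trials with an extension from the fraction of lit trials with one. Report the mean paired difference and its 95 percent confidence interval, counting flies as the replicates. Plot the Chrimson flies beside them and compare the genotypes directly. Include irradiance at the fly, wavelength and pulse duration in the methods.

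If the upper limit for controls lies far below the Chrimson response, say that illumination alone, at the setting used, does not explain the extensions.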